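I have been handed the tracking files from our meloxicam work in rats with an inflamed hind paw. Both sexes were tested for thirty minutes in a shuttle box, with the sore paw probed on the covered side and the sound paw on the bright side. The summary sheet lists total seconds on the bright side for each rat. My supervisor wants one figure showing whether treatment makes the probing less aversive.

Those totals cannot tell me whether anyone learned. A rat that always liked the bright side could score the same as one gradually driven there. In mice, females can fail to develop avoidance under conditions that work for males. That evidence is limited and may not extend to rats, but my own controls will let me check.

I will go back to the tracks, compute percent time in light per five minutes, and take each rat's final value minus its initial one. Then I will look at vehicle females and vehicle males separately. Each group should prefer cover overall yet move out progressively, with most individuals rising and a confidence interval that supports a positive mean change.

If both do so similarly, I can combine them and estimate how much meloxicam shrinks that change, with an interval. If one stays flat, combining would roughly halve a real benefit. That sex will get its own panel, labeled inconclusive for the drug. I will also request crossing counts and withdrawal thresholds to assess sedation and sensory relief.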